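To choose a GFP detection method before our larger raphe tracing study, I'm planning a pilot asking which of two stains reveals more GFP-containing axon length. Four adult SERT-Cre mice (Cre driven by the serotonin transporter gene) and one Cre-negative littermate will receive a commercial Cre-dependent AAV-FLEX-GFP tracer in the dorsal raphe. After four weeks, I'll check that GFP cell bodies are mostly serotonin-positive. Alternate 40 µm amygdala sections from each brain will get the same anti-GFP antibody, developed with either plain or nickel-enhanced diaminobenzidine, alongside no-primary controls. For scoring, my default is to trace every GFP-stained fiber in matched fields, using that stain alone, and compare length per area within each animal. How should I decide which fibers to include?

What we want to compare is GFP-containing axon length, so let's start with where the GFP can end up. The virus enters raphe cells, Cre switches it on, and the protein spreads down their axons, for which four weeks is a reasonable interval. Some could be made in nonserotonergic cells, through leaky expression or off-target Cre. Your cell body check and Cre-negative littermate speak to that, but even a stray GFP axon is a legitimate target here, and both stains have the same chance at it.

Would requiring a serotonin or transporter co-label help anyway? I can't see how. A fiber can contain GFP with little detectable marker, so you'd risk discarding the thin, faint axons that distinguish the methods. A dense diaminobenzidine deposit can also obscure a second label, making inclusion depend on the stain being tested.

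Next, the antibody has to reach the GFP. It may not penetrate all 40 µm evenly, but the thickness and antibody are the same in both arms. Likewise, injection differences cancel within each animal, and alternate sections with matched fields take care of the amygdala's uneven innervation.

Then the enzyme makes a deposit, and here something other than GFP could turn into apparent length. Nickel might darken vessels or background enough to resemble fibers. But the no-primary sections reveal endogenous peroxidase and detection reagent background, while the Cre-negative brain, stained both ways, reveals off-target binding by the primary. So you already have the means to recognize a false gain.

Finally, the deposit becomes a traced line. Nickel could make an axon look thicker, which would inflate stained area, but you're measuring length, so it still counts once. It could also reveal the thin stretches between varicosities where plain development shows only beads. That adds length, but it's exactly the extra detection you're looking for. And although four animals won't pin down a small difference, a consistent paired advantage is enough for choosing a stain.

So I'd keep your default. Trace every GFP-stained profile with axonal morphology in the matched fields, using that stain alone, and compare length per area within each animal.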